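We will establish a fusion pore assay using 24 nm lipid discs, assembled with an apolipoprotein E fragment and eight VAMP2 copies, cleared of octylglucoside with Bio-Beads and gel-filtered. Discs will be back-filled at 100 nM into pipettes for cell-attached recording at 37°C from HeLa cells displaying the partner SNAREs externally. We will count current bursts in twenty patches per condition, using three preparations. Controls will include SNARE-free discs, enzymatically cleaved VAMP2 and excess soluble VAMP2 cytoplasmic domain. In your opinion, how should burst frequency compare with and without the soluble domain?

VAMP2 on a disc zippers with syntaxin and SNAP-25 on the cell, pulling the bilayers together until they fuse. Because the disc is flat and open, the resulting pore connects the pipette solution to the cytosol and carries current. The soluble VAMP2 domain binds the same partners but has no membrane anchor, so an excess ties them up in unproductive complexes.

Could the apolipoprotein scaffold itself perforate the cell when a docked disc holds it close? Its lipid-binding faces are already buried against the disc rim, and it would have to leave that stable position to insert into another bilayer, making it an unlikely source of bursts. Any such leak would also depend on SNARE-mediated docking, which the competitor blocks, so the prediction would be the same.

Burst frequency should therefore be much lower with the soluble domain, approaching the background seen with SNARE-free discs or cleaved VAMP2. Twenty patches per condition across three preparations should reveal a drop that large. Compare bursts per minute of recording, including the silent patches.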